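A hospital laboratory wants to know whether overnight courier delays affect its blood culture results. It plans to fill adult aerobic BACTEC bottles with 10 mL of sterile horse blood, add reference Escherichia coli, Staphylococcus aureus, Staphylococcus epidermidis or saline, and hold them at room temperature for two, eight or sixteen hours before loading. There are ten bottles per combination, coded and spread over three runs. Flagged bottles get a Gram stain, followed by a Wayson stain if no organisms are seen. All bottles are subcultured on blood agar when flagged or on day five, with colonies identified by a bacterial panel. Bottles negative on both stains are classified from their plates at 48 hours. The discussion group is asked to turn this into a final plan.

The main risk with delayed loading is that bacteria grow so far on the bench that the instrument misses the change it needs to flag a bottle. That would look just like a bottle in which the organisms had died, but the day-five subculture separates the two. Conversely, blood metabolism could trigger a flag without any infection. This seems unlikely to be common, and the saline bottles, held for the same periods, should expose it.

A flagged bottle with no visible organisms could be either a false alarm or sparse growth. The Wayson stain cannot settle that when negative, but the plates can, because all three species grow readily on blood agar within 48 hours. Skin contamination could imitate recovery of S. epidermidis, and the identification panel would not distinguish two strains of that species. However, contamination frequent enough to alter the conclusion should also appear among the thirty saline bottles, so strain typing is unnecessary.

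The unstated inoculum matters more. A heavy dose could produce uniform positivity that conceals losses at clinical concentrations, or cause overgrowth that patient samples would rarely reach. An extremely light dose could leave some bottles unseeded, imitating death during the delay. Interpretation also has limits, since ten bottles per combination can reveal only large failures, and these hardy species say little about fragile organisms such as pneumococci.

The study should proceed as designed, with the inoculum fixed at roughly 30 to 100 colony-forming units per bottle and confirmed by plate counts in each run. Time to positivity should be reported from both inoculation and loading, because bench growth can make delayed bottles appear faster even when the result reaches the clinician later.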